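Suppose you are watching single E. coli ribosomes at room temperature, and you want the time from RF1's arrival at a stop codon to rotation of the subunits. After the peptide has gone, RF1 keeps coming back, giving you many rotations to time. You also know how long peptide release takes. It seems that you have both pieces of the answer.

Add those pieces, though, and you can fall short tenfold. After real termination, the ribosome waits for a slow activation step, whose nature we don't yet know. RF3 cannot hurry it, and peptide release is much too quick to account for it. When RF1 comes back, that step is already over. So begin with ribosomes carrying peptidyl-tRNA, time the first binding through to rotation, and keep return visits separate. With very short peptides, expect about thirty seconds at 20°C. At 30°C activation takes under a second, and the correction is small.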